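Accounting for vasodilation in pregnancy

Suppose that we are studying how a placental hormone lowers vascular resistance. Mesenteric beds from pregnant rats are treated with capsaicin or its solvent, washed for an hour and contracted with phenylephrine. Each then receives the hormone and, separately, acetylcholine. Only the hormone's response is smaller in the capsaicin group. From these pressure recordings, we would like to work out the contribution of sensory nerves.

Begin with what produces a relaxation. As rough bookkeeping, let S be the sensory contribution, N endothelial nitric oxide (NO), P prostanoids and H everything else, including hyperpolarization:

Control = S + N + P + H.

Capsaicin silences the nerves after discharging their calcitonin gene-related peptide (CGRP). That peptide suppresses NO synthesis, leaving a fraction k, which can be near zero after an hour. Allowing for extra prostanoids Q gives

Treated = kN + P + Q + H,

Control − Treated = S + (1 − k)N − Q.

For acetylcholine, take S as negligible. An unchanged response then shows only that Q balances the missing NO. It says nothing about k. For the hormone, almost all of N could be misread as S. The procedure follows from these terms, with time-matched solvent controls throughout.

1. Expose k. Remove P and Q with 10 µM indomethacin, begun 15 minutes earlier and continued. Remove hyperpolarization with 70 mM KCl replacing equimolar sodium, using companion beds because potassium activates nerves. Deliver 100 nM acetylcholine for one minute before capsaicin and at hormone dosing time. The after-to-before ratio roughly tracks k.

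2. Exclude unresponsive muscle with two minutes of 300 nM SNAP, an NO donor. If that response holds, report a low ratio as an endothelial effect of treatment.

3. Set N and Q to zero. Test the hormone under phenylephrine and indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes.

4. Subtract percentage relaxations in the doubly inhibited beds at matched tone. Now Control − Treated ≈ S. A zero cannot exclude nerves working in series with NO, which addition does not represent.

5. Check S independently by testing the hormone with the antagonist CGRP(8–37), at 300 nM, in beds never given capsaicin.

The suppression has been described by one laboratory in males, so step 1 must establish whether it occurs in pregnancy.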